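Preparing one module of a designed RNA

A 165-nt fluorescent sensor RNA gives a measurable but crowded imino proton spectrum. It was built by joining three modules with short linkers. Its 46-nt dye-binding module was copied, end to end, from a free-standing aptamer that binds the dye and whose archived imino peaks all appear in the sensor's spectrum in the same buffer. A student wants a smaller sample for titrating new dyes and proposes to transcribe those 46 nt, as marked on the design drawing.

Cutting where a drawing suggests is risky when the ends are untested. Severed strands can find new partners, and one missing terminal nucleotide can upset the fold, so unknown boundaries call for a 10-nt truncation series scored by imino spectra, followed by single-nucleotide steps.

Here, however, the proposed fragment already exists as a working molecule with exactly these ends, and its peaks match the sensor's. No boundary search is needed. The student should transcribe the original 46-nt aptamer, check its spectrum as for any new batch, and begin the titrations.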